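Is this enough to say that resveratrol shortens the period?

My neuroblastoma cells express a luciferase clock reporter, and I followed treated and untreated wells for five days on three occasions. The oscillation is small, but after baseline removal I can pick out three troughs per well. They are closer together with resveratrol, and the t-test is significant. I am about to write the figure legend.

Not yet. With three troughs, your period is simply half the time from the first to the third. Anything that deforms the last cycle and advances its trough by two hours will look like an hour of shortening. The same deformation may delay another part of the wave and yield significant lengthening. Your t-test cannot detect a bias shared across wells.

Go back to the traces and fix one window, such as hours 24 to 96. Alongside trough spacing, calculate peak spacing, the spacing of ascending mean-crossings, the spacing of descending mean-crossings, and the period of a damped cosine fit. Compare groups separately for each, using 10,000 permutations within recording occasions and a Bonferroni correction. Averaging the methods would conceal what you are checking for.

Put all five differences in the figure. Write "shortened," with the range, if all point that way. If only troughs show it, describe it as tentative. If another method shows significant lengthening, say that no consistent change could be established. How common this is remains uncertain, and repeating with a different clock reporter is a useful check.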